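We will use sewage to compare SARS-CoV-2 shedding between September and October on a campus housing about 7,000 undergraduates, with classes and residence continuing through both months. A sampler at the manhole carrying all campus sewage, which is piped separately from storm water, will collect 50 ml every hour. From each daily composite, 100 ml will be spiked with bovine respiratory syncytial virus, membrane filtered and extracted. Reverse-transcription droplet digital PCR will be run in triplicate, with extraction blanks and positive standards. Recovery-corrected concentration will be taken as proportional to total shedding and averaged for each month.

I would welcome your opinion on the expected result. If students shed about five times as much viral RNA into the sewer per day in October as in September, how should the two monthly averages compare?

Your measurement is a concentration, which equals the RNA shed divided by the volume of water carrying it, so flow is the first thing I would consider. Treating concentration as a measure of shedding is best established for municipal sewage, where a large, steady population produces a fairly steady flow and many contributions are mixed together. Your campus has much of that stability. The same residents and classes are present in both months, the manhole captures everyone, and storm water is piped separately. Weekends, events and some groundwater infiltration will move daily values, but October's average flow would have to be five times September's to erase the rise, or double to halve it. A shift of roughly 10 to 20% is more plausible.

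The method also relies on the sample being representative. Campus sewage has travelled a shorter distance than treatment-plant influent and is less well mixed, so hourly 50 ml draws can miss or catch a pulse from one heavy shedder. That makes individual days noisy, especially when few people are infected. However, each month pools about 720 draws on the same schedule, with no evident reason for the sampling to favour either month.

Finally, spiked bovine virus may not be recovered exactly like SARS-CoV-2 already bound to faecal solids. This could bias the absolute concentrations, but with the same sewer and processing throughout, that bias should largely cancel in the ratio.

I would expect October's average recovery-corrected concentration to be about five times September's, a rise of about 0.7 log10, provided September's levels are quantifiable. Modest flow differences might make it roughly four- to sixfold, with some further sampling scatter. Your plan is sound for this comparison.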